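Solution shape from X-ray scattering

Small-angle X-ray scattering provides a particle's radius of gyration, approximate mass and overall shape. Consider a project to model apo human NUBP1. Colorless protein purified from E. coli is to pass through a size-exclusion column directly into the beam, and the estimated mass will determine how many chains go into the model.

A two-chain model could fit well and still misrepresent apo NUBP1 as a permanent dimer. The protein can purify entirely paired while essentially lacking cluster. Chelation converts it to a monomer, which pairs again when a cluster bridges the C-terminal cysteines.

Settle the sample's state before collecting data. Treat it overnight at room temperature with 100 mM pyridine-2,6-dicarboxylic acid (PDC) in 25 mM MOPS, pH 7.0. Run gel filtration in 5 mM DTT on equal concentrations of treated protein, untreated protein and a mock given salt to the same ionic strength. Unless monomer appears with PDC alone, examine folding, free thiols and residual metal before proceeding. Also size a demonstrably folded mutant with both shared cysteines replaced by alanine.

Remove the PDC, then reconstitute treated protein and mutant anaerobically overnight with up to a 12-fold excess of FeCl3 and Na2S, omitting sulfide from a control. Desalt and promptly measure size, iron and sulfide. Dimerization is attributable to cluster when it requires both sulfide and the intact site.

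When chelation and mutation agree on a monomer, send the treated protein to the beamline and model one chain.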